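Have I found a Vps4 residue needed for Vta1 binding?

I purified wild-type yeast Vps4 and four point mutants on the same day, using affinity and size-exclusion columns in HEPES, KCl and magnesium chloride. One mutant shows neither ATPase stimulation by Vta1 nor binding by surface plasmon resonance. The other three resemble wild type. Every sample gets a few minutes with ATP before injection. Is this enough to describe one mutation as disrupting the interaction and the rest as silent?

Repurify before making either claim. AAA-ATPase variants can respond differently to purification without nucleotide, so identical handling can make one look inactive while hiding another's defect. A few minutes with ATP does not reliably undo that history. Your two assays also used the same preparation, so their agreement cannot exclude it.

1. Divide the cells for all five proteins before lysis. Take one portion through purification without added nucleotide, and the other with 1 mM ADP in every buffer, including size exclusion. Keep magnesium and everything else identical. This is the essential step.
2. Record both yields. Improvement with ADP is a warning, although good yield does not clear a variant.
3. Determine protein concentration by Bradford, since ADP absorbs ultraviolet light.
4. Calculate free ADP carryover as buffer concentration divided by dilution factor. Diluting 25-fold leaves 40 µM. Bring all assays to the same final ADP so that direct inhibition does not confuse the comparison.
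5. Measure specific activity alone and with saturating Vta1. Give both rates and their ratio, because a raised basal rate can itself shrink fold stimulation.
6. Test binding of both preparations, matching ATP between sample and running buffer. Inspect dissociation, since an unstimulated mutant might bind and fail to release.
7. Compare each mutant with wild type from the same condition, and repeat with independent preparations.

A defect present both ways is more safely assigned to the mutation. If only the ADP preparation binds, the mutant is capable of binding. Report that alongside "did not bind when purified without nucleotide". Check its function in yeast too, and measure folding, assembly and bound nucleotide before offering a mechanism.

This advice rests on one enzyme and one ADP concentration, so start with a pilot of wild type and your nonbinder. ADP can also reduce yield or binding signal, and which preparation better reflects the cell is unknown.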